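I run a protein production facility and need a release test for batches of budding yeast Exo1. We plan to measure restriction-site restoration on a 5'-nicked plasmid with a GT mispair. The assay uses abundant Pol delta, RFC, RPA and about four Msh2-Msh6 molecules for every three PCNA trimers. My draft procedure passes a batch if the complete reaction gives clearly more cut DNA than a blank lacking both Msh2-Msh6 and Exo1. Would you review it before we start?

That rule could reject good batches. Your blank permits Pol delta strand displacement, which produces cuttable DNA with one slow, flap-bearing fragment. At your ratio, Msh2-Msh6 should almost erase this signal by engaging PCNA, whether or not it binds the mispair. Active Exo1 therefore lifts yield from near zero and may never exceed your blank. Keep Msh2-Msh6 in the blank, omit only Exo1, and pass batches on the gain in correctly sized fragments. The ratio is established only for CC, so first titrate Msh2-Msh6 without Exo1 on your GT plasmid.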